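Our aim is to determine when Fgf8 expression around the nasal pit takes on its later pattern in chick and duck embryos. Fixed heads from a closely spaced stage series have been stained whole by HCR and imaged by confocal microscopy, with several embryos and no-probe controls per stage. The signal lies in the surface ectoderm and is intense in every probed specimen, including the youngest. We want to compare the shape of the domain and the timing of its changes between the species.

Whole-mount images are produced by letting probes and amplifiers diffuse into a fixed specimen and then collecting the light that comes back out. For faint transcripts within dense facial mesenchyme, this preparation can miss early expression, and onset must then be judged on fresh-frozen sections. Our target is on the surface and is already intense at the first stage. We will therefore analyze the existing whole mounts, which also preserve the three-dimensional shape we need.

1. We will stage each embryo by morphological features shared by the two species, since their incubation times differ.
2. We will exclude heads with torn ectoderm, compressed faces, or incomplete coverage of the nasal region, and record each exclusion.
3. We will verify that acquisition settings were constant within each species and that the signal is not saturated.
4. We will estimate background from no-probe heads of matching species and stage, then segment the positive ectoderm in three dimensions using one prespecified rule.
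5. An observer working from coded files will measure the domain's area and its angular extent around the pit. Area will be scaled to the size of the nasal region.
6. We will average the left and right sides, so that each embryo contributes one observation.
7. We will plot both measures against stage, show individual embryos, and estimate species differences with confidence intervals.
8. We will repeat the segmentation with moderately higher and lower thresholds to check that the conclusions hold.

Changes will be dated to the interval between sampled stages, and the preparation will be stated with the results. Because the youngest heads are positive, expression will be described as beginning at or before that stage. No additional tissue preparation is planned.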